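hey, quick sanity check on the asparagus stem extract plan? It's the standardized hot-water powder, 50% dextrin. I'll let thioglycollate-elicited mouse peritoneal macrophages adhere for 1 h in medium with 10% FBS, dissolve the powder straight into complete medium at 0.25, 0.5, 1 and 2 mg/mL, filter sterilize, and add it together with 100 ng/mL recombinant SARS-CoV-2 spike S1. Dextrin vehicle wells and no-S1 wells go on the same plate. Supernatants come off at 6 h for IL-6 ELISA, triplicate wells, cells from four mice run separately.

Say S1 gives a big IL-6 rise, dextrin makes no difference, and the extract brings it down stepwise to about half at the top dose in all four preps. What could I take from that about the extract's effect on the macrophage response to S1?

The IL-6 reading depends on S1 reaching the cells, living cells responding, and the secreted cytokine being detected. The powder enters that chain already dissolved and filtered, so any effect belongs to its soluble fraction. At the top dose, that means at most 1 mg/mL of extract solids plus 1 mg/mL of dextrin, which the vehicle wells account for.

At the first step, the stimulus could include endotoxin carried with the recombinant S1. The no-S1 wells cannot reveal this, so the preparation's endotoxin specification or a polymyxin B comparison matters for attributing the response to S1 itself. It would not undo the observed suppression.

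At the cell step, killing could mimic inhibition. To explain the result, however, the extract would have to remove or disable about half the macrophages early in a six-hour exposure. That is unlikely for a hot-water food extract in buffered medium with 10% serum, and the added solids contribute only a few milliosmoles per litre as a rough estimate. Dose dependence alone does not exclude toxicity, but nothing here points towards it. A live/dead stain on the remaining cells would confirm this cheaply.

At the final step, extract travels with the supernatant and could interfere with the ELISA. Halving recovery would require substantial binding or destruction of IL-6 despite abundant serum protein. Sample dilution and washing before colour development make that unlikely too.

The reasonable reading is that the extract dose-dependently reduces IL-6 secretion by these macrophages in response to the S1 preparation, reaching about 50% inhibition at 2 mg/mL of powder, reproducibly across mice and independently of dextrin. Because both were added together, the experiment does not distinguish interference with stimulus recognition from an effect on downstream signalling. It also does not show that the effect is specific to S1 or would occur after oral dosing.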